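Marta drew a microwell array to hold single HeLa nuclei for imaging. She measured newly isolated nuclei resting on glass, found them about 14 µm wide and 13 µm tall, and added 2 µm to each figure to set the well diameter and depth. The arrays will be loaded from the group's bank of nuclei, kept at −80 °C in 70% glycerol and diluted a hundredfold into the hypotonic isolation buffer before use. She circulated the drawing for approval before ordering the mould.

Size the wells from thawed nuclei before placing the order. Marta's drawing assumes that nuclei regain their dimensions once they are back in isolation buffer, yet after this storage they can remain smaller by roughly a quarter across and a third vertically. Her wells could leave enough room for nuclei to shift or for a second one to lodge.

For a provisional drawing, multiply fresh width by 0.74 and fresh height by 0.67, giving about 10.4 and 8.7 µm. Only then add her clearance, which makes the wells about 12.4 µm across and 10.7 µm deep.

Those multipliers have little evidence behind them and may differ for HeLa. Marta should divide one preparation, bank half, and measure at least 20 nuclei from each half in the loading buffer on the array material. Height needs its own measurement, from a calibrated image stack, because adhered nuclei flatten. She should repeat this at her usual delay after thawing in case they recover, and include several well diameters if the thawed widths vary widely.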